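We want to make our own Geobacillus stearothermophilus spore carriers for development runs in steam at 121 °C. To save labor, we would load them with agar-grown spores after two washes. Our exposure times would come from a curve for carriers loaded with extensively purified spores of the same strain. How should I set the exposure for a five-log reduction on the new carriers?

Measure it on both kinds of carrier before transferring the old time, because you are changing the cleanup. With Bacillus subtilis and B. cereus in dense aqueous suspension at 90–93 °C, crude spores take longer to kill than purified ones. Your species in steam might differ in either direction or not at all, so treat this as a risk to test.

Take two separately grown crops. Give half of each two washes and the remainder your full purification, allowing about an extra week for that. Load identical carriers with equal viable counts, keeping any heat shock and the storage period the same. Expose the two types together for graded times at 121 °C, recover the survivors, and find where each curve actually crosses five logs. A projection from a D-value could miss a bend.

Agreement well inside your safety margin lets you use one curve for both. If the crops contradict each other, go by the slower one while testing more. If the carrier types differ beyond replicate variation, begin by locking down a recorded wash procedure and timing exposure from the slowest-dying carriers you will use. Then confirm that exposure in your real cycle.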